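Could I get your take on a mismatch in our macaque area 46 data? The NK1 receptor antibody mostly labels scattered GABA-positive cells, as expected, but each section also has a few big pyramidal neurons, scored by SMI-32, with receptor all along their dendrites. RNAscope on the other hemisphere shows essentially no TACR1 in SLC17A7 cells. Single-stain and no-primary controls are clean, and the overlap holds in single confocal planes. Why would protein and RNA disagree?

My best bet is that protein and RNA agree, and those big cells are interneurons. SMI-32 also labels some large multipolar neurons in macaque cortex that are probably inhibitory, and so would be SLC17A7-negative. For now, call yours "large SMI-32-positive neurons of undetermined type." In order of likelihood, I'd consider three explanations.

1. The cells are misclassified. A large multipolar neuron with one ascending dendrite can easily pass for a pyramid. Since NK1 outlines the dendrites, trace them to their somata in your existing stacks and look for spines and a dominant apical trunk heading toward the pia. Smooth or beaded dendrites leaving in several directions favor an interneuron. The fix is to require pyramidal morphology and an independent principal-cell marker when scoring.

2. They are rare pyramids that RNAscope missed. A few cells per section can vanish in a pooled percentage, and a stable receptor can need little transcript. Search the matching layers for large somata and score them individually, checking that nearby interneurons show good TACR1 signal.

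3. The antibody cross-reacts in those cells. Your controls address bleed-through and secondary background, but leave primary specificity untested. Try an antibody against a different NK1 epitope, with striatum as a positive control.

The quickest deciding experiment is to pair NK1 with neurogranin or CaMKIIα, keeping the NK1 protocol unchanged so the big cells stay visible. Multipolar shape with no overlap argues against pyramids. To show they are GABAergic, stain two or three sections for NK1, SMI-32 and GABA or GAD67 together. If you use mouse GAD67, check the isotypes: SMI-32 is IgG1, so an IgG2a clone can be separated with subclass-specific secondaries. Score near the section surface, since poor penetration and weak somatic staining can make an interneuron look negative. Meanwhile, check your RNAscope images for large TACR1-positive, SLC17A7-negative cells at about the same depth and frequency.

If the result is still ambiguous, combine NK1 immunostaining with TACR1, GAD1 and SLC17A7 probes on one section, imaging the protein first if protease destroys the epitope. I'd only report pyramidal expression once those same cells prove pyramidal in shape and SLC17A7-positive, and either the transcript or a second antibody confirms the receptor.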